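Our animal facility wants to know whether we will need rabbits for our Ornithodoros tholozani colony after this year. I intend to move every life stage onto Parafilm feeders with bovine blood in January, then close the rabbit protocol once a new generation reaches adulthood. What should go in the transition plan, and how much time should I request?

Change the larval meal, since bench experience is that these larvae feed poorly through membranes, which could stall your new generation. Immerse them overnight at 35°C, five per 100 µL of heparinized bovine blood, when they are 14–32 days old, then wash and dry them. They engorge and moult this way, with average mortality below 10%. Although not proven better than membranes, immersion does support a colony without hosts. Use your Parafilm feeders for nymphs and adults, and request 18 months, as a generation takes roughly 8–18.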